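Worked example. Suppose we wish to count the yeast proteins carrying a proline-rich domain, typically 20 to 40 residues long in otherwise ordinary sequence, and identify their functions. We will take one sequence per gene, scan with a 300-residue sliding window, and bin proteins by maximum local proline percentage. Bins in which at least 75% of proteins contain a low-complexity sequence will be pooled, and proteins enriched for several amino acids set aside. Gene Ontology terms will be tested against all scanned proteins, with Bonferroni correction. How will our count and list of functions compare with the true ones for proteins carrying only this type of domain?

The window is roughly ten times longer than the domain, so it mostly measures the surrounding sequence. Take a 30-residue domain that is 40% proline. It contributes 12 prolines, and the other 270 residues, at a background of about 4.5%, contribute another 12. The window therefore scores 8%. An ordinary window has about 13 or 14 prolines, give or take 4, so the best window of an ordinary protein can readily reach 6 or 7%.

Our targets thus land in bins shared with many ordinary proteins, and those bins will often fail the 75% criterion. Proteins shorter than 300 residues cannot supply a full window at all.

The count will be much too low, and the survivors will mainly have long or repeated proline-rich regions. Their Gene Ontology terms may overlap the true list, but functions specific to short domains will tend to be lost, and Bonferroni correction cannot recover them. We should rescan with windows of 20 to 40 residues, where our example scores about 30 to 40%.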